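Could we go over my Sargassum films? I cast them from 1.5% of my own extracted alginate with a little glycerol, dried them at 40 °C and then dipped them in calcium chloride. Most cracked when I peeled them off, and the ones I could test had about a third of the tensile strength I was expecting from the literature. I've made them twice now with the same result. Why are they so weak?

My first suspect is short alginate chains, since Sargassum often gives low-viscosity alginate and hot or prolonged extraction degrades it further. The quickest check is to cast commercial medium-viscosity alginate alongside yours, comparing how the two solutions flow first.

If yours is much runnier and only your film fails, re-extract gently, with a room-temperature acid wash, two hours in 2% sodium carbonate at 40 to 50 °C, and no bleach. If it's dark or cloudy, or the film shows crystals, impurities may be weakening it. Redissolve it, spin it clear, reprecipitate with ethanol and wash well.

If both films fail, look at the film making. Too little glycerol makes them brittle, and the calcium bath leaches it out. Use about 0.3 g per gram of alginate, dip for two minutes in 2% calcium chloride containing 3 to 5% glycerol, rinse briefly and dry flat. Casting on polystyrene and dipping before peeling also helps, as alginate sticks to glass.

Testing could explain part of the gap too, because nicks from peeling cause early breaks. Condition films for 48 hours at about 50% relative humidity, cut strips with a fresh blade, measure each thickness and discard breaks at the grips. Check that your literature values used similar glycerol levels.

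If you're stuck with this batch, cast at 2.5 to 3% or blend it equally with commercial alginate.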